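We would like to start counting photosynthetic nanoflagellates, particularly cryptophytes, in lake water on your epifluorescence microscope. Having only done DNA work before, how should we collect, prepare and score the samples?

I'd fix the water with glutaraldehyde, stain it with DAPI and count on black membranes, using the cells' own pigments to pick out the phototrophs.

- Collect 100 to 250 mL of unscreened water per depth, ideally in triplicate, into dark bottles. Fix immediately with cold glutaraldehyde to 1% final, since cryptophytes burst easily. Wear gloves and eye protection, and dispense the stock in a fume hood.
- Keep samples dark at 4 °C for at least an hour and filter within 24 hours. Don't freeze the water.
- Filter 10 to 30 mL onto a 25 mm, 0.8 µm black polycarbonate membrane, with a damp backing filter to spread cells evenly. Keep the vacuum below about 100 mmHg. Try 2 to 5 mL for rich lakes, or 50 mL for very clear ones.
- When about 2 mL remains, stop and stain with DAPI at 1 to 2 µg/mL for five to ten minutes in the dark. Draw it through and mount the membrane in low-fluorescence immersion oil. Count promptly, or store slides at -20 °C and count within a few weeks.
- At 1,000×, confirm a nucleus under UV, then look for red chlorophyll under blue excitation. Cryptophytes with phycoerythrin glow yellow-orange under blue and brightly under green. Those with phycocyanin look redder, so also look for an asymmetric teardrop or bean shape and two slightly unequal flagella. Cyanobacteria can glow similarly but lack a nucleus.
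- Score random fields in size classes, such as 2 to 5, 5 to 10 and 10 to 20 µm. Counting 100 cells per group gives about ±20% at 95% confidence, and 400 gives ±10%.

Cells per mL equals your count times the effective filtration area, divided by both the area examined and the volume of lake water filtered.

On the first trip, filter several volumes to find a comfortable density. Also preserve a bottle in Lugol's, since settled Utermöhl counts are better for large or scarce cryptophytes.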